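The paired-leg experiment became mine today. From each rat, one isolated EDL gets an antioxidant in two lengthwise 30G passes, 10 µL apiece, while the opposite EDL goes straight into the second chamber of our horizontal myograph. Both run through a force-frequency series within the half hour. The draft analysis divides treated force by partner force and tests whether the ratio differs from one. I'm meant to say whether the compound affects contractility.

Pairing removes differences between rats, but only one side gets punctured. Even an inert compound should give a maximal force ratio near 0.7, because two such passes cost about 30% by themselves. The needle's small footprint would have led me to guess a few percent. Worse, the loss shows mainly at 100–200 Hz, so I could mistake it for a selective drug effect on tetani.

I'll give the partner muscle vehicle through passes of identical number, length and direction, with the same delay before mounting. Then a ratio of one really does mean no drug effect.

The 30% figure isn't well replicated, so I'll first pilot untreated, dry-needle and vehicle muscles on this myograph. Dry-needle versus untreated gives my puncture cost, and vehicle versus dry-needle gives my fluid cost, which should be undetectable for 20 µL of saline. If it is large, I'll examine the solution and volume. If both are simply too weak, I'll try shorter tracks first. Absolute specific forces will go beside the ratios in my report.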